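Iodixanol is meant to make cell-laden collagen gels easier to image by matching the cells' refractive index. Mixed in before setting, however, it stops fibrils from forming, well below the dose that imaging needs.

Boronate columns are meant to capture sugar-bearing proteins. With an acidic protein, the customary salty buffer can make sugar-free molecules stick too, possibly by screening repulsion. In both methods, an abundant helper changes the process it serves.

**Exercise**

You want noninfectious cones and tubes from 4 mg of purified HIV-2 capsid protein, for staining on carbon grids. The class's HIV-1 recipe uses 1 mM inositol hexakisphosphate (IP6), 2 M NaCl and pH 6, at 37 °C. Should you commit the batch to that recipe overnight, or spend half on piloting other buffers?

**Solution**

The recipe takes one concentrated ingredient on trust, and weak effects add up at such abundance. NaCl corresponds to the iodixanol or column salt, and assembly to gelling or binding, though no shared mechanism is known. Empty grids could make you discard good protein.

Run the pilot, changing the anion, since adjusting the dose may not help. HIV-2 capsid protein can fail to assemble even in 3 M NaCl with IP6, yet assemble within minutes in 1 M potassium glutamate. Laboratories disagree, so compare both salts by microscopy, using 200 µM protein and 1 mM IP6 for an hour at 37 °C. Buffer at pH 7.0, because acidic conditions give mostly spheres.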